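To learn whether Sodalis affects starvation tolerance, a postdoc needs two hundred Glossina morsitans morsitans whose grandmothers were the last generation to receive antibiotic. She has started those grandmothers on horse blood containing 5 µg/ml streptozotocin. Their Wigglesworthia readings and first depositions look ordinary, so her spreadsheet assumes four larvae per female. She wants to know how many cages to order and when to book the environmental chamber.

The booking should wait, because her forecast overstates the first generation at least fourfold. Streptozotocin at 2.5–20 µg/ml withers the ovaries without lowering Wigglesworthia, leaving each female one larva at most.

She should retain existing pupae and start fresh females on 0.5 µg/ml at every meal from emergence onward, which sustains breeding and gives Sodalis-free progeny. Since that dose comes from a single colony, she should verify output against untreated females through cycle two or beyond. She can then calculate cages and dates from the measured yield of cleared daughters, allowing another drug-free generation.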